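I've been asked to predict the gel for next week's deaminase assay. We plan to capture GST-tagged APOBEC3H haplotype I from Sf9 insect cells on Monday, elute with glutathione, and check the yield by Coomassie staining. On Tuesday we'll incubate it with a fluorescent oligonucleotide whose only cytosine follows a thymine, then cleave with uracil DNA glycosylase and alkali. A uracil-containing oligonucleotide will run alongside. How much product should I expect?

Tired glycosylase is everyone's first fear, but the uracil oligonucleotide would expose it.

What bothers me is that we verify the protein's presence after purification and take its function on trust. Amount and activity can part company during handling, because a stain counts working and nonworking molecules alike. A handsome band then makes a false negative look convincing.

That alone wouldn't tell me which step to distrust, but there is a report on this very fusion: it works while bound and can have no detectable activity after elution. So I should be ready for a good Coomassie band, a cleaved uracil control and no product at all. We might then record haplotype I as inactive, which the eluate cannot establish. The loss is unexplained, so I can't promise that RNase or a quicker elution would prevent it.

I'll propose assaying directly on freshly washed beads, and doing it on Monday, because even bound enzyme declines in the fridge. We'll make a 50% slurry in assay buffer, immediately dispense 18 µL with a wide-bore tip, and add 2 µL of 1 µM substrate. After two hours in suspension at 37°C, we'll pellet the beads and process the supernatant. There I do expect product, with none from E56A catalytic mutant beads or when glycosylase is omitted. If anyone still wants the eluate tested, it goes beside beads from the same batch at matched protein amounts, where activity only on beads would point to loss during elution.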